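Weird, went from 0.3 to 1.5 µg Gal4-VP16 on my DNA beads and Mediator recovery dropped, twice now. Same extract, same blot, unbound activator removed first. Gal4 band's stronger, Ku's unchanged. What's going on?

My best bet is that you're squelching with activator that comes off the beads during the incubation. Washing first removes free protein, but bound activator can still leak into the extract and capture Mediator, which is scarce, in solution. At 1.5 µg you may have filled the Gal4 sites and loaded the rest onto weak sites on the DNA or bead surface, though recovery can peak and fall even below the DNA's calculated capacity. Unchanged Ku argues against losing DNA or beads, and a stronger Gal4 band doesn't tell you how much escaped.

The other good possibility is that the extra activator stays put but is crowded or aggregated, leaving fewer usable VP16 domains. If any of its storage buffer reaches the extract step, five times as much salt could also hurt, though a proper wash rules that out.

To tell them apart, run 0, 0.15, 0.3, 0.75 and 1.5 µg with matched buffer, and blot both beads and post-extract supernatants for Gal4 and Mediator. Include a second 1.5 µg tube given two extra five-minute washes in binding buffer containing nonspecific competitor DNA, around 50 µg/mL, before the extract goes in. If Gal4 appears in the supernatant at high input, and the extra washes reduce it and restore Mediator, leakage is your answer. If almost none escapes, crowding or aggregation is likelier. In that case, spin the stock for ten minutes at top speed in the cold and spread it over more DNA beads. Mediator will stay in the supernatant either way, so that band alone won't distinguish them.

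For the real experiment, go back to 0.3 µg, or the lowest dose that gives peak recovery, testing lower still if 0.15 µg is best. If you need more Mediator, scale beads, activator and extract together, or try doubling the extract alone if it's already being depleted. Move the loaded beads to a fresh tube before adding extract, since activator stuck to the plastic can compete too.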